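Tagging a bacterial resistance protein lets us follow its production during antibiotic treatment. Yet a small tag can leave protection against one drug intact while weakening it against a close relative. The tagged end touches the ribosome, which may explain the weakness, though the difference between drugs is unexplained.

Microscopists likewise attach dye to lipid II, a cell-wall building block, to watch antibiotics gather it into patches. Dye on its peptide stem can abolish the patches, probably by obstruction, even where a structural model shows no contact. In both cases, a label approved on indirect evidence interferes in the setting that matters.

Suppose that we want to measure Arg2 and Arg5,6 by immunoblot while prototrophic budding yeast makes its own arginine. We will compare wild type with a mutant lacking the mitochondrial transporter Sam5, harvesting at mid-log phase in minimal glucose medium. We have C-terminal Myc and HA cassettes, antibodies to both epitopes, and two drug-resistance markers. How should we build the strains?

Following both enzymes in one strain would put two labels into one assembly, where their bulk or charge could weaken contacts that survive either alone. Approving the pair from single-tagged strains resembles approving the resistance protein from one drug. Approving it from architecture resembles trusting the lipid model: Arg5,6 is cut into a kinase and a reductase, and its tag should miss the kinase that binds Arg2. Unlike those cases, however, this fault takes two labels, so separating them is a remedy.

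The two individually harmless tags can together make yeast require arginine, probably by disturbing a larger assembly. Deleting SAM5 can remove that requirement, which no contact map would predict. We could therefore lose the control culture and wrongly credit the mutant with better native arginine synthesis.

Build separate single-tagged strains in each background. If both tags must share a cell, compare untagged, single-tagged and double-tagged versions of both genotypes. Spot tenfold dilutions of washed cells, from OD 0.5, on rich medium, minimal medium and minimal medium with 1 mM arginine. If a pair needs the supplement in independent isolates, move or change one tag and test again.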